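When two genetic drivers both fail to restore a mutant fly's behavior, a hasty reader concludes that the gene acts in other cells. But drivers carrying the same enhancer fragment can themselves disrupt the behavior, for unknown reasons. A second test that retains the first one's weakness repeats its error.

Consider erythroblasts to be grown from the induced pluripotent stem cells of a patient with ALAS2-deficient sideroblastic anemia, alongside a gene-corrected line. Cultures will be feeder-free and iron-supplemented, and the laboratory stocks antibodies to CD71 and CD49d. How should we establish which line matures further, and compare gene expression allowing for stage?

Checking one antibody with the other resembles exchanging drivers. What is retained here is an assumption, that surface proteins track stage despite disturbed heme and iron. In ALAS2-mutant HUDEP-2 cells, both markers fall although the cells are less mature, so the patient's line might also be wrongly ranked ahead. Unlike the fly fragment, the disturbance is the object of study, so the readout must change.

Assign the ranking from coded May-Grünwald-Giemsa cytospins, judging size and nuclear condensation. Check it by supplying the enzyme's product, 5-aminolevulinic acid, starting at 1 mM; mature forms should increase if heme shortage is responsible. For expression, do not sort on either marker. Collect corrected cells earlier, when their morphology is no more advanced than that of the patient's cells.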